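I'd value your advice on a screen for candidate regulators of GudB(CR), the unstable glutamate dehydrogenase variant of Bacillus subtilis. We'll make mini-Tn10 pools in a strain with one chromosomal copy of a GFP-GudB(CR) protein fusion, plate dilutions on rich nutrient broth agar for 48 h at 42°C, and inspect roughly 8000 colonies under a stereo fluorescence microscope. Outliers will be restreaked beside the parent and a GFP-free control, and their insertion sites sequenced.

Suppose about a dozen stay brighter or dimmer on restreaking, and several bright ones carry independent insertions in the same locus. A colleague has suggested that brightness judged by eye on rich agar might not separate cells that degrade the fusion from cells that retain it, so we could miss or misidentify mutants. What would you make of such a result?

Let me think about what it would take for scoring by eye to fail. Rich agar fluoresces, and thicker colonies look brighter, so the difference between mutant and parent would have to be lost in that variation. But then your outliers should have looked ordinary when restreaked beside the parent, and they stayed different, with the GFP-free strain showing you the background. Mistaken picks would also have insertions scattered across roughly 4,000 genes. Even allowing for Tn10's site preferences, several independent hits in one locus among a dozen isolates, all of them bright, would be very hard to get that way.

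You may well miss subtle mutants, but 8,000 colonies wouldn't saturate the genome anyway, and missed genes don't weaken the ones you found. Whether a hit acts on synthesis or degradation is the normal next question after any such screen.

So I'd conclude that the screen worked. You have about a dozen reproducible candidates, and the repeatedly hit locus is a strong candidate for keeping GudB(CR) levels low. Start with that one.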